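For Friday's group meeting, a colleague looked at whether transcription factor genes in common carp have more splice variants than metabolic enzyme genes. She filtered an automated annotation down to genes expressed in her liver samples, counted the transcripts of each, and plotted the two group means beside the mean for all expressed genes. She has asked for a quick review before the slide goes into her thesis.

Go back to the unfiltered annotation and see how the distribution of counts ends. Tally distinct transcripts per gene, showing every value without pooling. A sudden finish at a modest or round number, above all one where genes bunch up, suggests that the pipeline stopped keeping transcripts. Atlantic salmon counts finish at ten in Ensembl release 112, although the cause is unconfirmed and carp may differ. An independent annotation or long reads, if she has them, can show whether the topmost genes have more.

The slide currently assumes every count is exact. Under a cap, a gene just reaching the limit looks identical to one far beyond it. The richer group loses more transcripts, so a real difference will usually be muted.

If the counts dwindle naturally to a few outliers, she can keep all the genes. Otherwise, the slide needs three changes.

First, add a histogram whose axis stops at the maximum, noting that the last bar may contain higher counts.

Second, state the percentage of transcription factors, enzymes and background genes at that maximum. This shows how exposed each mean is, though not how many transcripts are missing.

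Third, recompute all three means without those genes, and caption them as applying below the cap. She should not call this a correction, since it pushes the means down again and is not known to lessen bias. The genes still belong in her liver expression analysis.

In both cases, the background must pass the same filters as the groups. Her expressed genes meet that condition, but any later comparison involving differential transcript usage would also require at least two isoforms.

She also needs a test. Use a Wilcoxon statistic with labels permuted among genes of similar expression. With a cap, run one version dropping the capped genes and another tying them in the highest category, and disclose any change of conclusion as dependence on uncertain counts. The thesis should claim a difference only in annotated variants, because actual splicing was not established.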